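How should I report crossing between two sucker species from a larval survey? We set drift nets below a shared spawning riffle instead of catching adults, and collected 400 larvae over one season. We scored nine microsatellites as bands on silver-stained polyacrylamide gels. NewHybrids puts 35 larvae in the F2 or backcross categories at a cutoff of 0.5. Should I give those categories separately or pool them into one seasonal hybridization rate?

A band's position records the length of a fragment, and microsatellite lengths change as repeats are added and lost. Two species can thus produce matching bands independently, whether you use gels or capillaries. With nine loci, a pure larva can inherit enough of them to pass for a hybrid. NewHybrids may mislabel something like one pure individual in ten, so pooling your categories could give a rate made entirely of errors.

That rough figure comes from narrow evidence, and stricter cutoffs may lower it. Here is how to find out where you stand.

Begin by scoring pure adults of both species, from nearby and faraway waters, on your gel system. Simulate parental, F1, F2 and backcross genotypes from them and classify these exactly as you did the larvae. The share of parentals labeled hybrid is f. Compare 35 with 400 × f, allowing for sampling variation and uncertainty in f. Without a clear excess, your count does not establish crossing. This is the crucial comparison.

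Next, run Structure at K = 2 and match the results larva by larva. Anything flagged by NewHybrids alone remains open, because Structure overlooks some true hybrids. Reanalyze with the adults included and excluded, and with portions of the catch. Do not rely on labels that come and go.

Then type the flagged larvae and references at thousands of SNPs. Look for mixed ancestry and positions between the species on the principal component that divides them.

To ask whether exchange is current, order the populations as distant species A, riffle A, riffle B and an outgroup. Calculate D = (ABBA − BABA)/(ABBA + BABA) and test it by block jackknife. Local gene flow predicts positive D. Equal sharing near and far suggests old exchange or none, and mismatched mitochondria cannot settle the matter.

For now, report 35 putative hybrids alongside the number expected from error.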